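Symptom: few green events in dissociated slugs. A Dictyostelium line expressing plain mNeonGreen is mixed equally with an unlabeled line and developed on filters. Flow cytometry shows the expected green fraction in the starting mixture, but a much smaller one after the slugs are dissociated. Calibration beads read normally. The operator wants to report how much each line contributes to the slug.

Counting green events normally measures a line's share, but here it may score labeled cells as unlabeled. With its C-terminus free, mNeonGreen can lose most of its fluorescence between growth and the slug stage.

Repeat the mixture using the yellow protein Achilles as the standalone label, with 488 nm excitation and a GFP filter. Reserve mNeonGreen for fusions in which a partner follows it.

Not every laboratory sees this fading. Check by developing each labeled line unmixed and comparing green fractions before and after. A drop confined to mNeonGreen implicates the label.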